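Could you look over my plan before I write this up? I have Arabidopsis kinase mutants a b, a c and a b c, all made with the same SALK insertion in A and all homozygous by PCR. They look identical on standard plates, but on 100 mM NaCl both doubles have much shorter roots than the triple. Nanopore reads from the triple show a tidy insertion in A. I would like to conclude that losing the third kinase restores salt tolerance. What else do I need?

The usual approach is to let the sequenced triple vouch for the doubles, since DNA beside an insertion stays tightly linked. That fails if the SALK stock was already mixed. Your doubles could have inherited a large adjacent rearrangement that neither PCR nor standard plates reveal.

First, trace each line's founder and obtain long reads from both doubles, using the seed generation you tested on salt. Assemble each locus separately. For all three lines, plot depth relative to the genome-wide median over several hundred kilobases on either side. Values near 1, 1.5 and 2 indicate no duplication, a heterozygous one and a homozygous one. Split reads give breakpoints and orientation.

If you find a variant, screen the lines and parental stock by breakpoint PCR and test whether short roots cosegregate with it. Meanwhile, grow the parental stock on salt and look for distinct classes among individual roots.

Finally, rebuild a double and the triple with an independent allele of A. Claim restored tolerance if the difference holds there too.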